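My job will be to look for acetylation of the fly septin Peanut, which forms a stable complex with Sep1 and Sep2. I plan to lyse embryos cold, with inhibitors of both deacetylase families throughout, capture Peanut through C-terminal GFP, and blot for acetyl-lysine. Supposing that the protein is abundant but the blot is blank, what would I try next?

Loss of acetyl groups in the lysate is the obvious suspect, but the inhibitors make that unlikely.

What remains is that I'd have examined only a fusion, and an attachment can disrupt interactions without lowering abundance. The human TRPM2 channel reaches the membrane with three HA tags on its tail but barely responds to peroxide, probably because they disturb its gating domain.

GFP might similarly leave Peanut plentiful but poorly acetylated, giving me a false negative. That's conjecture in flies, though terminal GFP does suppress the acetylation signal of yeast Shs1, as apparently does a 3 kDa epitope.

My next preparation should therefore contain untagged Peanut, brought down by tagged Sep2. I'll verify that the two separate on the gel, confirm Peanut's band by mass spectrometry, and compare its signal per unit protein with the fusion's. A stronger native signal would implicate the tag.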